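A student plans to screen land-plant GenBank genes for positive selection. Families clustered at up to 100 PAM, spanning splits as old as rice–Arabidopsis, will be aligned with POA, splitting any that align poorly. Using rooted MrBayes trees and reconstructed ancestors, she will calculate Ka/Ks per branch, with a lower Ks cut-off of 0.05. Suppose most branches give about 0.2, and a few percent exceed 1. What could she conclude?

I'll follow a substitution from the gene to the ratio. It first has to land in the right alignment column. A wrong exon or misaligned stretch can masquerade as amino acid change, and although splitting poor alignments removes much of this, individual hits still need inspecting.

Next it has to survive being overwritten. Synonymous sites are near saturation between rice and Arabidopsis, so could lost changes push the ratio above 1? Turning 0.2 into 1 requires a fivefold underestimate of Ks. Yet 100 PAM limits Ka to very roughly 0.5 across a whole family, and less per branch, while saturated branches should still give substantial Ks. Reconstructed ancestors also divide many long paths into shorter steps. I'd expect some inflation on deep branches, but few false crossings.

Finally, the changes are counted and divided. The cut-off removes the tiniest denominators, but Ks of 0.05 in a 300-codon gene represents only about ten synonymous changes. Chance would rarely lift 0.2 above 1, though it could lift a nearly neutral branch.

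She could conclude that purifying selection dominates, and that a few percent of branches are credible candidates for positive selection. Each needs a test against neutrality, and whole-gene averaging will miss selection confined to a few sites.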